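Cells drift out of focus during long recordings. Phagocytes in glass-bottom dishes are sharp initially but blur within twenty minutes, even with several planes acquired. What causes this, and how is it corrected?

The likeliest cause is thermal drift. As the dish, stage and objective approach a common temperature, they expand or contract, and a few micrometres of movement can carry the cells out of a short stack. The best correction is to equilibrate everything beforehand and use a hardware focus lock, such as Perfect Focus or Definite Focus.

To identify the cause, refocus on debris or beads stuck to the glass once the image blurs. If these have shifted along with the cells, suspect the first two causes below. If they stayed sharp, suspect the third, and if refocusing cannot restore them, the fourth.

1. Temperature changes usually produce steady drift that gradually slows. Run the enclosure and objective heater for at least two hours, let the dish sit on the stage for 20 to 30 minutes, and add particles in a small volume at the same temperature. An unheated oil objective draws heat from a warm dish. For room temperature work, shield the stage from air conditioning, which causes cyclical drift.

2. Mechanical movement produces creep or sudden jumps. Clamp the dish flat, check that the insert is seated, and leave slack in any tubing. Slow the stage between positions.

3. The cells themselves may round up or carry phagosomes above the stack. Extend the range upwards, and reduce illumination if only the imaged cells are rounding. Amoebae can also be flattened under a thin agarose sheet.

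4. The immersion layer may be failing. Replace oil containing bubbles, and use a dispenser or a nonevaporating substitute with water objectives.

Without a focus lock, run software autofocus on transmitted light every few minutes, and add 3 to 5 µm of margin above and below the cells. If resolution allows, a 20× air objective is much more forgiving. Before committing another sample, record beads dried onto a dish and covered with medium for 30 minutes to confirm that the focus holds.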